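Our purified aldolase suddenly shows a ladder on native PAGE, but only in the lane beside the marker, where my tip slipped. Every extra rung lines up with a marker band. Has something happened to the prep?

Your prep is almost certainly fine. The extra rungs are marker proteins that got into the aldolase well when the tip slipped. They appear only in the neighboring lane and every one matches a marker band, whereas aggregation or dissociation would give its own pattern in every lane containing that sample.

If the same prep ran normally elsewhere on the gel, you already have your control and can carry on using it. If that was the only aldolase lane, or you need a clean image, rerun it:

1. Take a fresh sample from the stock with a new tip, in case the marker tip also touched your loading tube.
2. Rinse the wells with running buffer and check that the dividers are intact, since a nicked one lets samples leak sideways.
3. Include about 10% glycerol so the sample sinks, and load slowly, stopping before you expel air.
4. Load the marker last, separated from the aldolase by a lane of sample buffer, and start the run promptly.

Steadying the pipette with a finger of your other hand helps prevent slips. Note the spill on the original image and leave that lane out of any purity estimate.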